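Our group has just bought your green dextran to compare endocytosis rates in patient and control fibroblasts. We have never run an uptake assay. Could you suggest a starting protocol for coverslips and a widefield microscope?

Start with 0.5 mg/mL dextran for 30 minutes. Check that yours is lysine-fixable, since plain dextran washes out after fixation and should be imaged live.

1. Seed passage-matched cells on #1.5 coverslips to reach 60 to 70% confluence in two days.
2. Dilute the dextran in complete medium, spin out aggregates, and warm to 37°C.
3. Incubate for 30 minutes. Inverting coverslips onto 50 µL drops on Parafilm in a humid chamber saves reagent.
4. Include a no-dextran coverslip for each line, since patient cells can be more autofluorescent, and one incubated on ice for surface binding.
5. Wash four times in ice-cold PBS with calcium and magnesium.
6. Fix in 4% formaldehyde for 15 minutes, without permeabilizing. Rinse, stain with Hoechst, mount in antifade, and image that day.
7. Use a 40x or 60x oil objective with one unsaturated exposure throughout, choosing fields without viewing the green channel.
8. In Fiji, measure background-subtracted integrated intensity and area for at least 50 cells per condition.

If the signal is faint, try 1 to 2 mg/mL. Once it works, compare slopes over 1, 3, 5, 10, 15 and 30 minutes, favoring the early, linear points because later ones also reflect recycling. Slower exit can hide slower entry, so before concluding that the rates match, also load both lines, wash, and compare the fraction lost in dextran-free medium, sampling closely over the first 5 minutes.

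Repeat on three separate days, ideally with several donors per group, because healthy lines differ considerably among themselves.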